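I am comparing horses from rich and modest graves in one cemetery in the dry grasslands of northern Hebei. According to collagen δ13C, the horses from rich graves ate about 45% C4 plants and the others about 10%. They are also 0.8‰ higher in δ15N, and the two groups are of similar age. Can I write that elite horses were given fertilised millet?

These numbers alone do not support that. In such grassland, wild C4 herbs can have δ15N roughly 1–5‰ above adjacent C3 herbs, depending on species, with 2.3‰ a reasonable starting value. Scale this by the dietary contrast and deduct it: 0.8 − 2.3 × (0.45 − 0.10) is approximately zero. Write that natural grazing could explain the difference, while millet remains possible. Support for this offset is uneven between regions, so check it against local wild herbivores of that date, and show how a zero or reversed offset changes your answer.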